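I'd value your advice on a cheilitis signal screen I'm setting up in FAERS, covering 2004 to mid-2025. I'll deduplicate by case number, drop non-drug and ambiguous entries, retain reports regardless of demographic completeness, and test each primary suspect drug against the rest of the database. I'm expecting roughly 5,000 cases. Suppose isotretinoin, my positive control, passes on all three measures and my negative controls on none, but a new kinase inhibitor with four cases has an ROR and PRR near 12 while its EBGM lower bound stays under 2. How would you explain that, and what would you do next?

Four cases at a ratio near 12 means only about 0.3 were expected. With counts that sparse, EBGM shrinks strongly towards the database norm, while ROR and PRR don't shrink at all, so this disagreement is what I'd expect. Could keeping reports without age, sex or weight contribute? Those fields don't enter the drug-by-event table, and dropping the reports would only discard cases and risk selection bias, so I'd keep them. Your controls are behaving, too.

I'd call this a tentative signal that falls short of the Bayesian threshold. Next, I'd review the four reports for timing, dechallenge and co-medication, check the label and related inhibitors, and rerun quarterly. If the excess persists as cases accumulate, the lower bound should climb past 2.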